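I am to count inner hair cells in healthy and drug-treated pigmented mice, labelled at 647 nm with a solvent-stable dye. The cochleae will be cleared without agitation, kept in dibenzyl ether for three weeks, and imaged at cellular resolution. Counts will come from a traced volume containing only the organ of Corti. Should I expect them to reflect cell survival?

Dye loss is the obvious fear, but this dye keeps in solvent.

Still, a specimen's own optics can drift while it waits, and distort any reading that includes them. Bacteria that lighten their coloured broth hide their own growth that way. In cochleae, one to two weeks of dibenzyl ether brings an unexplained glow at 647 and especially 790 nm, which can outdo the antibody.

To mislead me, that glow must fall where I measure. It arises in the stria vascularis, outside my traced volume. So I expect bright striae and valid counts, with gaps wherever cells have died. I'll clear everything together, keep the three-week schedule, and count as usual.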